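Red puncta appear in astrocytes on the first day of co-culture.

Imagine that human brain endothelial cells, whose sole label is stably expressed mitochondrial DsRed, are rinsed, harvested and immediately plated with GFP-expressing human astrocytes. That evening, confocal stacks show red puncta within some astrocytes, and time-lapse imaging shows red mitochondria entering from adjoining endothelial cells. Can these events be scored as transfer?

Yes, they can. Immediate mixing is a problem when these donors have just been stained with MitoTracker Deep Red, which passes passively into astrocytes and imitates transfer. Dye-stained donors are therefore rested for about a day first. Your donors carry only a genetically encoded mitochondrial protein, so they have no dye to wash out, and waiting would accomplish nothing. The stacks place the labeled mitochondria inside astrocytes, and the movies show them arriving. Keep your plating schedule and score the events as mitochondrial transfer.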